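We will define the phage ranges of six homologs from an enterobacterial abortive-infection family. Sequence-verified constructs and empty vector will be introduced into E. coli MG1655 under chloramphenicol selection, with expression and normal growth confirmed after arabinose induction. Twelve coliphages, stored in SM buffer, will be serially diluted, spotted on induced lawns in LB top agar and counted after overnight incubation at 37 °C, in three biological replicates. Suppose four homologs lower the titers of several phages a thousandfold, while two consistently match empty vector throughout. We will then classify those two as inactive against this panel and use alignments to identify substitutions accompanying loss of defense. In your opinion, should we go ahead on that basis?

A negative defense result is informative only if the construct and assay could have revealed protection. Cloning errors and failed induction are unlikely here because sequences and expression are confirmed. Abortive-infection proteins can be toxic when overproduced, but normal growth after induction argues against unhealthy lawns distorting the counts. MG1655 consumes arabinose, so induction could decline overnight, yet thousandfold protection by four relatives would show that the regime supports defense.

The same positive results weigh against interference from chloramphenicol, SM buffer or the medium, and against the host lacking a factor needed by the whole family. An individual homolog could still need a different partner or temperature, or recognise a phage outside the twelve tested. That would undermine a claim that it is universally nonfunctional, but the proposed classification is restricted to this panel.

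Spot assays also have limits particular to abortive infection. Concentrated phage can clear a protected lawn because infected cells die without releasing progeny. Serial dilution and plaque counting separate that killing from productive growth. But could a working defense leave the plaque count unchanged? A plaque needs only enough progeny to keep the infection spreading. If a homolog cut each burst from a hundred to twenty, nearly every particle could still form a plaque overnight, although multiplication over three cycles would fall 125-fold. Replicate plates would all share this blind spot. The two negatives could therefore defend substantially, and the alignment would then link substitutions to a loss that never occurred.

Run the screen, but hold the classification until multiplication has been measured directly. Infect induced liquid cultures with each phage at about 0.01 particles per cell, comparing the homologs with empty vector. Sample at around three hours, before the control plateaus, and titer on a defense-free strain. Report no defense detected only where yields also match a well-amplified control.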